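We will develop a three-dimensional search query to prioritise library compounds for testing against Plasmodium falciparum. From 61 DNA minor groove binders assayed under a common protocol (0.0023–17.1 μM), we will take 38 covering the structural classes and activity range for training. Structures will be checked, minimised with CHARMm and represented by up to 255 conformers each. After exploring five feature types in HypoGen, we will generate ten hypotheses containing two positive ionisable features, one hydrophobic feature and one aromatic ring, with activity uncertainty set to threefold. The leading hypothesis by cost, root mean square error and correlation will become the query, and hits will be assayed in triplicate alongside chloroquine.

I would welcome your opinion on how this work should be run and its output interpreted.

Your activities span about 3.9 log units against an assumed uncertainty of 0.48, so there is ample signal. Could nearly 10,000 conformers nevertheless allow a chance fit? With 38 compounds, random correlations scatter by about 0.16, and extensive searching might lift the best to roughly 0.6 or 0.7. A correlation near 0.9 from four features would be very hard to obtain that way.

I also checked whether either end of the range runs short. By default, HypoGen builds hypotheses from compounds within about ninefold of the best, here below 0.021 μM, and prunes using those 3.5 logs weaker, above 7.3 μM. Your range covers both, so include diverse examples from each end where available.

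I would proceed as planned. Look for a cost roughly 40–60 bits or more below the null and a configuration cost under about 17, then confirm with activity scrambling and prediction of the 23 unused compounds. Expect a useful, coarse ranking that favours dications resembling your training classes. Treat predicted differences under threefold as ties, and read fit as a guide to antiparasitic potency, which includes uptake as well as DNA binding. Your assays will then establish which hits are active.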